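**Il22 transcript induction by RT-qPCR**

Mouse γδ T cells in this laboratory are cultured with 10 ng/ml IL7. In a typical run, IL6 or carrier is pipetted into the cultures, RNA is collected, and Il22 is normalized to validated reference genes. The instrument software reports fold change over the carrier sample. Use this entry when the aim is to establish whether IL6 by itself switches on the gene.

1. Rinse the cells thoroughly into IL7-free medium. IL7 may boost IL6-driven expression while barely moving the calibrator, so ΔΔCt cannot be trusted to cancel it. Evidence is confined to one lymphoma line, which makes a direct check necessary.
2. Prepare carrier, IL6, IL7 and combined cultures. Use IL7 at 10 ng/ml and IL6 at 1, 10 and 50 ng/ml, because a plateau can mask cooperation.
3. Run a known inducer with and without IL7, and count viable cells before lysis. Reference genes adjust for input but cannot show that deprived cells remain healthy.
4. Convert each result to 2^(−ΔCt), since additivity must be judged on a linear scale.
5. Compute IL6 minus carrier for the independent effect, then combined minus IL7. If the latter is consistently larger across preparations, the response is more than additive.
6. If withdrawal harms the cells, harvest sooner or keep minimal IL7, and state that dependence. Record the culture history too, because rinsing may not reverse priming.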